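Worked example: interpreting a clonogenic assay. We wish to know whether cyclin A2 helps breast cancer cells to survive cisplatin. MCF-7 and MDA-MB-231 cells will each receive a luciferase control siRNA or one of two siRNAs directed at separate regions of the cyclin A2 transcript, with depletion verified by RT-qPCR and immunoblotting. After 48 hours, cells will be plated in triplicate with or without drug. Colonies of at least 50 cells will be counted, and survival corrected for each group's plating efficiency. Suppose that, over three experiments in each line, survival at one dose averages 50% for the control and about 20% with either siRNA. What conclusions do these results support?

A clonogenic assay measures whether a single cell can keep dividing. Reaching 50 cells takes about six doublings, so cells that die and cells that arrest permanently both count as lost. Plating efficiency is the number of colonies divided by the number of cells seeded without drug, and survival is the corresponding fraction with drug divided by that efficiency.

Cyclin A2 drives S phase and entry into mitosis, so its depletion could reduce colony numbers by itself. Could that explain the result? It would affect treated and untreated plates alike, and each group is compared with its own baseline. For example, if depletion lowered plating efficiency from 40% to 20%, then 1,000 depleted cells would give 200 colonies without drug. With unchanged drug sensitivity, they would give 100 with cisplatin. A survival of 20% means that they give only 40, a loss beyond the cost of depletion alone.

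The remaining controls tie this loss to cyclin A2. The luciferase siRNA accounts for transfection, the RNA and protein measurements confirm depletion, and two separate siRNA sequences are unlikely to produce the same effect through unintended targets. Agreement between the lines also shows that the effect is not peculiar to one background, since MCF-7 is estrogen receptor positive with wild-type p53, whereas MDA-MB-231 is triple negative with mutant p53.

Provided that the three experiments agree reasonably well, the results support the conclusion that cyclin A2 helps both lines survive cisplatin and retain the ability to form colonies. At the dose tested, depletion lowers survival from 50% to about 20%, which is 40% of the control value, or a 2.5-fold reduction. How cyclin A2 gives this protection, whether through DNA repair or cell cycle control, is a question for the next experiment.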